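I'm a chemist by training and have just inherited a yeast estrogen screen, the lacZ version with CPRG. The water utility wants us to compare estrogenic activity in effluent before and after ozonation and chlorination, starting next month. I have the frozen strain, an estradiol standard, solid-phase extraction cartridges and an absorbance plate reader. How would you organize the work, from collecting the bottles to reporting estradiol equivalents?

Spend this month getting reproducible estradiol curves and spike recoveries, and freeze working yeast stocks. Then collect matched one-liter samples before and after each treatment on at least three days, allowing for residence time. Use solvent-rinsed amber glass and quench residual oxidant immediately with thiosulfate, about 100 milligrams per liter. Chill and extract within 48 hours, alongside a quenched field blank and an estradiol-spiked sample.

Filter through glass fiber, load onto conditioned HLB-type cartridges, elute with methanol, evaporate gently and redissolve in 0.5 milliliters of ethanol. Dry 10 microliters of each twofold dilution in triplicate wells, then add 200 microliters of yeast in CPRG medium. Every plate needs solvent blanks and estradiol at roughly 1 to 3,000 nanograms per liter in the well. Incubate at 30 °C for about three days, reading color near 570 nanometers and turbidity at 690.

Correct for turbidity and exclude dilutions that inhibit growth. Also spike estradiol into each extract, because toxic or antiestrogenic byproducts can masquerade as removal. If the spike reads low, dilute further or clean up the extract.

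Fit logistic curves and divide the estradiol EC10 by the sample EC10, expressed as its enrichment factor in the well. Report nanograms of estradiol equivalents per liter with recovery and quantification limits, giving nondetects as below the limit rather than zero.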